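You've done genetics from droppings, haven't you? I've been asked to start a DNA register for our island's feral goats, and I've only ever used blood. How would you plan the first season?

I haven't done bench or field work myself, but the methods are well established. I'd spend the first season on a small pilot, then survey one manageable area. The main change from blood is that host DNA is scarce and degraded, so alleles drop out and one goat can be registered as two.

Start with 20 to 30 goats for which you can get both droppings and blood or ear tissue, perhaps during captures or culls. That gives you your error rate and shows which markers vary, which matters because island herds are often inbred. Include some pellets left outside for one, three and seven days to learn how fresh they must be.

Collect moist, glossy pellets from a single pile, ideally after watching the goat, and avoid sampling after rain. Using fresh gloves, put four to six into at least five volumes of 95% ethanol, and keep a duplicate tube. Silica works well if ethanol is awkward to ship. Record location, date and freshness, with a photo of the animal where possible. Extract from a surface wash or swab with a stool kit, since the goat cells are on the outside, and spin down the ethanol to include those it has loosened. Work away from your blood samples and PCR products, with a blank in each batch.

If you can get pellets within about two hours and freeze samples promptly, also try washing at collection. Shake one intact pellet in the kit's starting volume of lysis buffer, remove it and freeze the liquid for extraction. This can leave fewer missing SNPs than ethanol or drying, but check in the pilot that it holds for goats and your markers.

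For a few hundred goats, I'd use 12 to 15 variable microsatellites with products under about 200 bases, plus a sex marker. Run each sample three times, accepting heterozygotes seen twice and homozygotes seen three times. Aim for a probability of identity among siblings below 0.01. A panel of 100 or more SNPs is better if you expect thousands of samples, need parentage or find little microsatellite variation.

For the survey, walk the same routes three or four times over about a month, aiming for two to three samples per goat you think is there. That also supports a mark-recapture estimate. Before registering a new animal, rerun any genotype that differs from an existing one at only one or two markers.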